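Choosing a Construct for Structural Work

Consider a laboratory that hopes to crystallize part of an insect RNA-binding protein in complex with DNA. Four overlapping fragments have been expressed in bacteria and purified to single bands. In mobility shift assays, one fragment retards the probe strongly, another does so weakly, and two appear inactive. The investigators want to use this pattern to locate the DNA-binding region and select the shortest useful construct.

Such patterns arise from each fragment together with whatever accompanied it out of the cell. Host RNA can persist even through denaturing gel purification and can conceal DNA binding. An apparently inactive fragment may simply carry more RNA, so boundaries drawn now could exclude the region being sought.

Before mapping, split every preparation into mock-treated and RNase-treated portions. Begin with 0.5 units of RNase A and 20 units of T1 per 500 ng protein for 30 minutes at 37°C, then use the lowest effective dose. Verify solubility, loss of RNA on stained agarose, and an A260/280 near 0.5–0.7 once digestion products are removed. Where digestion fails or causes precipitation, try anion exchange or on-column urea washing and refolding.

Titrate the paired portions against constant DNA, including probe alone, probe with RNase, and each portion without probe. Choose the construct using only soluble, RNA-free fragments whose shifts the controls cannot explain. How often RNA distorts such maps is unknown, so each fragment needs its own comparison.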